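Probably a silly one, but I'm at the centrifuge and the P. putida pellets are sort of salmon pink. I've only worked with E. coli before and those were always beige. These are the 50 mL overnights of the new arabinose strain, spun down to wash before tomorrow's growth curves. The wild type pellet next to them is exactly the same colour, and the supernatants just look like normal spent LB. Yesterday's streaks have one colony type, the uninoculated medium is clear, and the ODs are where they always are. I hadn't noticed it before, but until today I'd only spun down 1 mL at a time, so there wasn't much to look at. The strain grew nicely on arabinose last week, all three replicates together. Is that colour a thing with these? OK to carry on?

Yes, that's normal for P. putida, so carry on. Its pellets are often salmon pink, a colour usually put down to the cytochromes and other haem proteins it uses for respiration. You're seeing it now because you have fifty times as many cells in the tube. With the wild type matching and your streaks and blank clean, there's nothing extra to check.

For the wash, about 4,000 g for 10 minutes is plenty. Wash twice in your minimal medium without carbon, pouring off promptly in case the pellet loosens, and start the curves at an OD600 of around 0.05.

If you aren't inoculating until tomorrow, I'd set up fresh overnights tonight and wash those in the morning, since a night in buffer can lengthen the lag. A 5 mL culture will be ample. Include a control with no carbon, so you can tell growth on arabinose from any small rise due to carryover or stored reserves.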